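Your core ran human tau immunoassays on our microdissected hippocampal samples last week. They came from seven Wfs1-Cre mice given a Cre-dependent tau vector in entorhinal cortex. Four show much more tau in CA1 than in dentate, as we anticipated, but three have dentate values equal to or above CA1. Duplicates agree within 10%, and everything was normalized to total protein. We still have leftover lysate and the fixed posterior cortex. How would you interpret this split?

I'd suspect injection depth first, then dissection. In Wfs1-Cre mice, dorsal medial entorhinal injections send tau mainly to CA1, but landing roughly 0.4 mm deeper can shift it toward dentate, even with Cre working properly. Wfs1 axons also end in CA1 beside the hippocampal fissure, so a slightly misplaced cut puts their tau in the dentate sample. Alternatively, those three mice may have off-target expression in reelin-positive stellate cells, which project directly to dentate.

Stain the fixed cortex from all seven, blinded, for human tau, Wfs1 and reelin, and map each injection's center and ventral extent. Deeper sites in just those three point to placement. With matching sites, tau in stellate cells points to dose or Cre specificity, while tau confined to Wfs1 islands favors dissection.

Blotting the lysates for Prox1 (dentate) and Wfs1 (CA1) can reveal swaps or gross mixing, but may miss a sliver of transferred neuropil. Report all seven, but analyze dorsal and ventral placements separately, and next time fix a hippocampal slice to see which layers contain tau.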